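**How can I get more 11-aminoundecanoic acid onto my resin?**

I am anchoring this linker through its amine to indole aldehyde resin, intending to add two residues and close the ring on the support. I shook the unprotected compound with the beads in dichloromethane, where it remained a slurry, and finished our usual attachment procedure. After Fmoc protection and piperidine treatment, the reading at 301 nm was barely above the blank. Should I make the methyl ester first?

**Best answer:** Your reading counts only linker that formed an imine and was then reduced, and imine formation needs dissolved amine and effective water removal. You can get both without an ester by using 3:2 acetic acid/methanol over plenty of 3 Å molecular sieves.

Per 150 mg of resin, fully dissolve 20 equivalents of linker in 7.5 mL of glacial acetic acid. Pour this onto the resin, 5 g of sieve pellets and 5 mL of anhydrous methanol, and shake at 37 °C for 18 hours. Decant the suspension, reusing its liquid to rinse resin off the pellets. Reduce with 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol for 18 hours at room temperature. Vent in a hood for hydrogen and HCN, and collect liquids as cyanide waste. Wash away dust with methanol, dry, and repeat your protection and assay.

Don't substitute trimethyl orthoformate because it seems more compatible with acid: expect to lose roughly two thirds of your loading. That figure has limited support, but two small parallel reactions will check it for your linker.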